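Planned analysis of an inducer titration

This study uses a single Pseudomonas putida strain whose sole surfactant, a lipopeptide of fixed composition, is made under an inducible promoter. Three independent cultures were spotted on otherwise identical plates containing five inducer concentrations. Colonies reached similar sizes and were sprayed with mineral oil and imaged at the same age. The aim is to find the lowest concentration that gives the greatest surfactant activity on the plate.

We will compare halo widths directly. An additional drop-spreading test on colony extracts is needed when colonies make different surfactants, since halos underrate molecules that stay close to their source. Here every colony makes the same lipopeptide, so differences in chemistry cannot reorder the treatments. We will measure from colony edge to halo edge, plot each culture's width against inducer concentration, and select the lowest concentration whose mean lies within replicate error of the largest. Widths will be reported in millimeters without conversion to lipopeptide concentration.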